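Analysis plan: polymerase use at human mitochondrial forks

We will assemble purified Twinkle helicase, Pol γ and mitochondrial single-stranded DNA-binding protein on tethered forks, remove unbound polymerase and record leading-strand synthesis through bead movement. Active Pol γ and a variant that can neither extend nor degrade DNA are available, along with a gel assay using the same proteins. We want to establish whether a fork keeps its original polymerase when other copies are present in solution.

The primary comparison will have three arms: no free polymerase, active polymerase and dead polymerase at a matched concentration. Simply looking for shortening by dead enzyme is inadequate, because it might also bind and stabilize Twinkle. The lifetime of Pol γ on DNA alone cannot answer the question either, since helicase contacts may prolong it.

1. We will estimate resolution from inactive tethers and exclude unresolved bins from exponential fits. A pause will be at least three seconds below one tenth of the mean rate. Uninterrupted runs and total lengths across pauses will be scored separately.

2. We will interpret run length using L ≈ v/(k₀(c) + k_ex·c), where v is speed, c is dead enzyme concentration and k_ex is the displacement rate constant. The spontaneous stopping rate k₀ may vary with c. Shorter runs with dead than active enzyme will suggest exchange, and equal lengthening will suggest noncatalytic stabilization. Replacement after dissociation cannot push runs below the washed baseline, whereas displacement can.

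3. We will add dead enzyme to Twinkle without active polymerase. Longer unwinding will support stabilization. The measured unwinding speed will help distinguish unwinding from synthesis.

4. We will count restarts when only dead enzyme is free, since these indicate that the original polymerase stayed through the pause.

5. We will assemble forks with dead enzyme and supply active enzyme. Failure to rescue synthesis will argue against exchange.

6. We will run a gel time course with saturating dead enzyme. Normal growth that stops near the unchallenged single-molecule total length will favor replacement after dissociation and confirm that the variant competes.

If baseline runs approach the resolution limit, we will trust an absence of shortening more than any fold increase. Extra polymerase binding will remain an inference unless observed directly. Conclusions will apply only to the leading strand at the concentrations tested.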